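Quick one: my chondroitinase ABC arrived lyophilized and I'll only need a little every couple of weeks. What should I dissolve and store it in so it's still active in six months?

Dissolve it in cold 50 mM Tris-HCl, 60 mM sodium acetate, pH 8.0, with 0.02% protease-free BSA, and store single-use aliquots at −80 °C. That should keep it useful for six months. If your supplier specifies a different diluent, use theirs, since some preparations already contain buffer and stabilizers.

Spin the vial before opening, dissolve to about 5 to 10 U/mL and mix gently without vortexing. Dispense 10 to 20 µL portions into low-binding tubes and snap-freeze them, making about twenty if the volume allows. Thaw one on ice each time, dilute it just before use and discard the remainder, because repeated freezing and dilute storage both cost activity. If you only have −20 °C, choose a freezer without automatic defrost and expect a shorter life.

The BSA limits losses to the plastic, but leave it out if the digests are for protein or glycopeptide mass spectrometry. In that case, keep the stock as concentrated as is practical.

On the first day, add a little enzyme to 1 mg/mL chondroitin sulfate at 37 °C and record how quickly the absorbance at 232 nm rises. Repeat this before any important experiment, and you can make up for a modest loss by adding proportionally more enzyme.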